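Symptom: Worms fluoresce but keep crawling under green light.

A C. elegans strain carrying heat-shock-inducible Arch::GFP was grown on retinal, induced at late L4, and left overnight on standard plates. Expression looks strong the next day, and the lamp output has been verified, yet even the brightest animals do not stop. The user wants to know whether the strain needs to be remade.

Feed the induced worms bacteria containing 500 µM all-trans-retinal for at least 3 hours in the dark, then retest. Do this about a day after induction, as responses fade considerably by the third day. Existing Arch can load in that time, and restored paralysis points to missing cofactor.

Growth on retinal beforehand is not enough. The free supply appears to become insufficient within about 6 hours, whereas Arch takes about 12 hours to become fully effective. Remaking the strain or picking brighter worms will not close that gap, because fluorescence does not depend on retinal.

In future runs, recover the worms on retinal at 20°C in the dark and test 12–24 hours after heat shock. Delay any move to standard plates until 24 hours, after which loaded Arch works for at least a day.

Support for these intervals is limited, so compare your schedule with continuous-retinal and no-retinal controls. Recheck them for other opsins, stages, temperatures or doses. Do not assume this fault with constitutive promoters, which let Arch load throughout growth.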